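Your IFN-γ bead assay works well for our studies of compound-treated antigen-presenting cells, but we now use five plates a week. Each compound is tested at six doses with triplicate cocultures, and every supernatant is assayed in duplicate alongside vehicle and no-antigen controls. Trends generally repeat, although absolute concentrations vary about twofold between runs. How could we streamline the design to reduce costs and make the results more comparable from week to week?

Drop the duplicate bead measurements and keep the triplicate cocultures, since culture wells usually vary more than the assay does. That alone takes you from five plates to about three. For compounds you have already characterised, three or four doses spanning the active range should bring you to about two. Keep six doses when you need an EC50, and freeze spare supernatant so that odd wells can be retested.

For comparability, express each response relative to the vehicle-plus-antigen wells on the same culture plate, after subtracting the no-antigen background. Use six vehicle wells, because every result depends on them, and include one reference compound. Analyse log ratios, treating each independent run as one replicate.

For compounds you think alter antigen processing, spend some saved wells on subsaturating minimal peptide, which needs no processing, at each dose and with vehicle. A compound can suppress IFN-γ generally despite washing and normal viability, so attribute to processing only a fold change that differs from the peptide's and is not explained by uptake.

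Twofold variation between runs is ordinary for cocultures. To locate it, freeze a large supernatant pool in single-use aliquots at -80°C and include it on every assay plate. If it shifts with your samples, check standard preparation, incubation times and cytometer settings. If it holds steady, the variation is in the cultures, and banked cells, one serum lot and a fixed harvest time will help most.

If IFN-γ is your only analyte, an ELISA using a matched antibody pair is usually cheaper still. Run one week's samples both ways before switching, as its narrower range may require extra dilutions.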